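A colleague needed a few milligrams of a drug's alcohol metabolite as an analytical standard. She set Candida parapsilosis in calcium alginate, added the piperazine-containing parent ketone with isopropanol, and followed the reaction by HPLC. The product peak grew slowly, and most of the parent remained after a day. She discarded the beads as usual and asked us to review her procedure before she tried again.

Most people would first add more calcium beads, leaving the gelling ion unquestioned. Yet this yeast can reduce sluggish ketones, including amine-bearing ones, considerably further in fresh zinc alginate. Zinc beads fade faster when recycled, but she discards hers anyway.

She should split one slurry between chilled 2% w/v zinc chloride and calcium chloride, cure for 12 hours, and give both three washes in 50 mM Tris at pH 7.5. Few substrates have been explored, so she should follow both batches over 24 hours at equal loading and check the product's enantiomeric excess.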